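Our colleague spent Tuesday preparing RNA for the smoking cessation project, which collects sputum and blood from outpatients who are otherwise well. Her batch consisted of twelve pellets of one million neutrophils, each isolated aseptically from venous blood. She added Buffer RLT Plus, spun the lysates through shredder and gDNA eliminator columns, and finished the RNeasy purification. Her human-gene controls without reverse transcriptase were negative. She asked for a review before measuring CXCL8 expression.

The preparation is appropriate, and she can proceed to reverse transcription.

The point to check in this project is where the cells came from. Sputum pellets include bacteria, some of which probably stay intact in lysis buffer. A shredder only thins the lysate, and the eliminator column captures only released DNA, so bacterial DNA can end up in the RNA without showing in human-gene controls. Such pellets call for 5 minutes of vortexing in the buffer with 0.5 and 1.0 mm ceramic beads ahead of the column, which avoids damaging rounds of DNase.

These neutrophils, however, were taken aseptically from the blood of people with no sign of infection. There is no bacterial population to break open. The DNA that matters is human, and her controls address it properly. Adding beads or extracting again would gain nothing.

She should quantify the RNA as usual, put equal amounts into each cDNA reaction, and normalise CXCL8 to stable reference genes. The bead step belongs in the protocol for the project's sputum samples.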